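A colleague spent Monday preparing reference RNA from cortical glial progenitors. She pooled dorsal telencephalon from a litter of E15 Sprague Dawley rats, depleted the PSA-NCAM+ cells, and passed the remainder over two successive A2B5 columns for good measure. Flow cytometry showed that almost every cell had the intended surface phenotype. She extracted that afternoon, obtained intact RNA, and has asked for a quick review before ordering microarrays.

The order should wait, because this RNA is probably mostly neuronal. In this tissue, postmitotic neurons make up close to 80% of A2B5+/PSA-NCAM− cells. The second column captured them as faithfully as the first, and the flow check could not distinguish them. Assuming similar RNA content per cell, progenitor-specific signals will be four to five times too weak.

She should repeat the isolation with one A2B5 column and save a little for βIII-tubulin staining. The rest belongs on fibronectin/laminin, in DMEM/F12 with N2-type supplements, 10 ng/mL bFGF and no serum. About seven days at 37°C, including two passages at which unattached cells are discarded, should clear the neurons, since they neither stick nor survive well there. PDGF-AA is no substitute for bFGF, as it leaves the neurons alive while the progenitors disappear.

This approach has had little independent confirmation, so she should score 300 cells in a sister dish before harvest and consider another passage if any express βIII-tubulin. The resulting reference must be labeled culture-expanded, since expression may shift during growth.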